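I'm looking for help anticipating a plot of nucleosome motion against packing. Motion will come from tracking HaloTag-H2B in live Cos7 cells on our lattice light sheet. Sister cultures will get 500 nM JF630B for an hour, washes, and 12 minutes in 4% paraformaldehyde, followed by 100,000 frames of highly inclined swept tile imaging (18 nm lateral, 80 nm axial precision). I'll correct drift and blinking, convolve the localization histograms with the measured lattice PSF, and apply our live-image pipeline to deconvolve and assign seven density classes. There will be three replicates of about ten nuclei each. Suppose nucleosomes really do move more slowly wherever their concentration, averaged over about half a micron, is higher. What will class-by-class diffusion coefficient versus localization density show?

You should see a downward trend, with the sparsest class having the highest diffusion coefficient and the densest class the lowest. Neighbouring classes may overlap within error, and the relationship need not be linear.

The dependence you are supposing operates over about half a micron, which the lattice images can resolve laterally and roughly match axially. Chromatin-bound H2B typically moves only tens of nanometres to around a hundred between frames, so a short track samples essentially one neighbourhood. The live classes will therefore sort nucleosomes by the property that governs their motion. In the fixed cells, mean localization density will rise with class because the classes are derived from those same localizations, and your precision is much finer than the scale of interest.

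The step worth weighing is that the two axes come from different cells, one set fixed and imaged on another microscope. To destroy or reverse the trend, that difference would have to reorder the classes, so that a high class meant dense chromatin in one dataset and relatively sparse chromatin in the other. Paraformaldehyde can cause some shrinkage and alter fine structure, but it largely preserves the arrangement of dense and open regions at half a micron. You are also blurring with the measured lattice PSF and using the same deconvolution and classification, so both datasets rank chromatin at the same scale. Remaining differences in background, labelling or blink correction could stretch or compress the density axis, changing the slope somewhat while preserving the order.

About thirty nuclei should be adequate to establish the class means for density. Plot each class's live diffusion coefficient against its fixed-cell localization density, with replicate errors on both axes, and read the seven descending points as slower motion at higher relative nucleosome concentration.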